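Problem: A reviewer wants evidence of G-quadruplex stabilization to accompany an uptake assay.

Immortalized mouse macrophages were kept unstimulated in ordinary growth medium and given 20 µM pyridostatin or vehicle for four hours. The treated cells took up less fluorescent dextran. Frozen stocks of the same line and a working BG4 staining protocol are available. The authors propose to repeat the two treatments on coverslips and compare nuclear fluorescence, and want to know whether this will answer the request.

These macrophages never receive lipopolysaccharide (LPS). Copying a functional assay's conditions becomes risky when LPS is added before or alongside pyridostatin, since it can wipe out the gain in BG4 staining even though the compound still suppresses cytokines during co-treatment. Here the existing groups already compare the ligand alone with vehicle in resting cells. The proposed design is right, so carry it out as follows.

1. Seed the same line on coverslips, using the medium and cell density of the uptake assay.

2. Apply 20 µM pyridostatin or an equal volume of vehicle for four hours. Confirm in parallel wells that the cells remain viable.

3. Fix, permeabilize and stain both groups together using your established protocol. Include a DNA counterstain, and omit BG4 from one coverslip to assess background from the detection antibodies.

4. Acquire every image with identical settings, avoiding saturated pixels. Choose fields in the DNA channel so that BG4 brightness does not influence the selection.

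5. Outline the nuclei from the counterstain and record BG4 intensity in each one.

6. Perform three independent experiments. For each, calculate the mean for pyridostatin-treated nuclei divided by the mean for vehicle-treated nuclei. Count experiments as the replicates.

Read the outcome in the ordinary way. Ratios that reliably exceed one support stabilization under the conditions of the uptake assay. If they sit near one, stabilization has not been detected, and the compound stock, dose and antibody performance are the things to examine. Adding LPS groups would not help to answer this reviewer.

In the reply, keep the claim to what the stain measures. Brighter nuclei do not prove that G-quadruplexes caused the lower dextran uptake. If the revision extends treatment beyond four hours, include a DNA damage check such as γH2A.X staining.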